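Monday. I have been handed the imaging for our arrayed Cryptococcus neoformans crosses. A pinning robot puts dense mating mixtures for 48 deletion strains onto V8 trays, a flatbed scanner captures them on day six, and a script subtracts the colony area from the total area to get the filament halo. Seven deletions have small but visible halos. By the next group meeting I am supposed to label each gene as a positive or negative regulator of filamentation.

First I need to catch these crosses early, among separated cells. Losing a repressor can bring filaments out by about 8 hours yet leave a small halo later. The scanner measures only that late edge, so it could give me a precise number with the wrong sign.

I'll start with the seven and wild type. I'll mix partners equally at matched counts, dilute until cells lie apart but wild type still filaments, and tilt each suspension along a slide thinly coated with V8 agar. The slides stay moist at 26°C under the same lighting, with each parent also spread alone.

At roughly 8–9, 18 and 44 hours, I'll photograph interiors at 100–200× and count filaments per microcolony in similarly dense fields. Earlier and more means a negative regulator, while later and fewer supports a positive one. Anything with only a halo measurement stays unassigned. Overexpression and a pheromone time course can follow.

Other labs have had mixed results with this reversal, so I'll pin spots from the same mixtures and see whether ours show it.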